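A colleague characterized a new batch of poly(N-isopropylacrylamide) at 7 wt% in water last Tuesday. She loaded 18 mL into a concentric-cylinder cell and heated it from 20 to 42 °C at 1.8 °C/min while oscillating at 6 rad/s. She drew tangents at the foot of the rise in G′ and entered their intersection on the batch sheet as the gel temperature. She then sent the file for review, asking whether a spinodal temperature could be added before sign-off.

The temperature axis of a ramp records the sensor's temperature, which need not be the solution's. Their difference, sensor minus solution, is approximately r(τsample − τsensor), where r is the heating rate and each τ is a lag time. If her sensor trailed the liquid by 40 seconds, for instance, her entry would be 1.2 °C too low. Another sensor position could make it too high.

The main revision is therefore to measure the direction of the error. She should repeat the ramp at 0.2, 0.5, 1 and 1.8 °C/min, using new aliquots or long cold rests to clear persistent associations. Only the slow range over which the onset levels off belongs on the sheet. A slow sensor is a plausible cause of early onsets, but it has not been established, and laboratories do not all see the same behavior. She should test this cell with a thermocouple in the sample. A turbidity rate series is no substitute, as it can shift in the other direction.

The label also needs changing. Once she has shown that the tangent intersection holds from 1 to 30 rad/s, she should enter it as a pre-gel onset. Gelation may be a couple of degrees higher, and clouding higher again.

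The gel entry should come from frequency sweeps at fixed temperatures, choosing the temperature at which tan δ is constant across the sweep. With that δ in radians, n = 2δ/π. The corresponding point on a slow ramp is the intersection of G′/cos(nπ/2) with G″/sin(nπ/2). Simply taking G′ = G″ is correct only for n = 0.5.

The spinodal can be added if this batch gels before it clouds. She should graph [G″²/(G′T)]^(2/3) against reciprocal absolute temperature and fit the last straight segment between those two events, leaving out earlier slopes affected by cluster growth. Its zero intercept is 1/T at the spinodal. The local G″ minimum provides a cross-check, though her original ramp may have been too quick to show it.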